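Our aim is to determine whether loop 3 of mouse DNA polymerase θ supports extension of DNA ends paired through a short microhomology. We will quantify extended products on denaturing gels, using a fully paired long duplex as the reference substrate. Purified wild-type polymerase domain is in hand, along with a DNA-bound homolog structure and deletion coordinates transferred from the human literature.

The transferred deletion will not be interpreted alone, because losing one DNA-contacting hinge residue could mimic losing the loop, even with duplex extension preserved. We will identify contacts near both endpoints and add an interior deletion that keeps them, a single-residue add-back for each suspect, and matching alanine mutants of the intact domain.

We will compare the enzyme amounts giving equal conversion over a thousandfold titration. An active interior deletion and add-back, together with an impaired point mutant, will implicate the hinge. A folded but defective interior deletion will point to the body.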